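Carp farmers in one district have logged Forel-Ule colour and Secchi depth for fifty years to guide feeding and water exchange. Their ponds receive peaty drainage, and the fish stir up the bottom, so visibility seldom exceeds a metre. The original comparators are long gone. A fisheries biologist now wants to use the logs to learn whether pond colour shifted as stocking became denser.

Let C be the true class. With both the Forel (1-11) and Ule (12-21) sets, an observer records C. With Forel alone, readings cannot exceed 11, so adding Ule mimics browning.

If a fraction p of comparable turbid samples reaches 12 in full-scale years, a year with n turbid samples should yield about n × p high readings. Forel alone yields zero.

Therefore, check every year. Almost none, where many are expected, implies probable capping even without documentation, unless green blooms explain it. Exclude such periods whole before relating colour to stocking.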